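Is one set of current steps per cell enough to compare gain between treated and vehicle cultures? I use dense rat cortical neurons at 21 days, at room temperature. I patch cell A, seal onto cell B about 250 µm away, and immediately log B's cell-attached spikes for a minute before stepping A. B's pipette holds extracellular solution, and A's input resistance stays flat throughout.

When you run the steps matters more than how many you run. Landing on B is a mechanical stimulus that sets off a calcium wave, typically recruiting around a third of nearby neurons. If A is among them, your steps fall within the minutes when its threshold is lowered and its evoked firing is raised. Extracellular solution offers no protection, and input resistance stays flat during the effect.

Approach with just enough pressure to keep the tip clean, then let 10 minutes pass after sealing B (5 at the very least). Reset the count whenever you make another approach. Afterward, log B's spikes and then step A, using identical timing for treated and vehicle dishes. The waiting period cannot serve as your baseline.

The recovery evidence is limited, and holding off on B's own spikes is precautionary, so check a few pairs. Let A recover from its own seal, measure it, and repeat about 2, 5 and 10 minutes after sealing B. Analyze likely responders separately. At your spacing, they show a slow depolarization beginning about five seconds after the approach, with or without spikes.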